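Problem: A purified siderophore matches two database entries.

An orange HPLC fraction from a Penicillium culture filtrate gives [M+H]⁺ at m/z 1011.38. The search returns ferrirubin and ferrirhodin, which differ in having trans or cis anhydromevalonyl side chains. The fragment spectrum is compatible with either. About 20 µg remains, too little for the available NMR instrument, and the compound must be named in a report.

Cause: The selected ion contains iron, and the two complexes give similar fragments. Their iron-free ligands follow different pathways, so removing the metal usually makes chemical degradation unnecessary.

Remedy:

1. Heat an aqueous portion with excess 8-hydroxyquinoline for 30 minutes at 60 °C. Extract with chloroform five times, retain the water layer, and desalt it on C18. Hold some sample back, because this recipe was designed for milligram amounts.

2. Infuse in positive electrospray mode. Verify a decrease of 52.91 Da, to m/z 958.47, and isolate this protonated ion. Do not select a metal adduct.

3. Apply about 35% normalized collision energy in an ion trap. Repeat above and below that setting to see that the pattern holds.

4. Assign trans if the spectrum is rich and has a major peak at 828.399. This is loss of internal hydroxyornithine (130.074 Da) with all three acyl groups retained. Look also for loss of acylhydroxyornithine (716.35), and for weaker losses of serine with an acyl group (759.39) or with acylhydroxyornithine (629.31).

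5. Assign cis if there is little besides one to three acyl losses of 112.052 Da, at 846.42, 734.37 and 622.32.

6. Examine any peak at 828. The cis ligand gives a minor one at 828.410 by losing acyl plus water (130.063 Da). Use a resolving power near 100,000 and subtract the fragment mass from the precursor mass to reduce calibration error. At unit resolution, rely on the peak's strength and its companions.

7. If the hydroxyornithine loss makes you suspect an ester-linked siderophore, hold an aliquot at pH 12 for an hour. Survival argues against esters.

Report the geometry as assigned by MS/MS. The rule has a narrow evidence base and no known mechanism, and it appears to need the hydroxamate N-hydroxyl groups. It is untested for mixed cis/trans molecules and other siderophore families. Compare intermediate patterns with authentic standards.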